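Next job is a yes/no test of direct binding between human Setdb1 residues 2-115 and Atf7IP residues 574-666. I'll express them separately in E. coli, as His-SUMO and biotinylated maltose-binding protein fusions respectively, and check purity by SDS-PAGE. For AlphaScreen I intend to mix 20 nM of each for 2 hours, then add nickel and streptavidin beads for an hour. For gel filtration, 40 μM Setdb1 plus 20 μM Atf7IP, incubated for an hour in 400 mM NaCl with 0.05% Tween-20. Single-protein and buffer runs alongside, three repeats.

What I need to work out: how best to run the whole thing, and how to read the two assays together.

My first thought is that the tags are as big as the fragments or bigger. SUMO and maltose-binding protein are unlikely to bind each other appreciably at 20 nM, but single-protein runs won't exclude a fragment sticking to the opposite tag. Pairing each fusion with its partner's tag alone settles that cheaply.

The assays also have different sensitivities. Beads provide avidity, so AlphaScreen can detect contacts that dissociate on a column, while 400 mM salt could weaken an electrostatic interaction. Micromolar loading should nevertheless preserve a reasonably tight complex. Either fragment might self-associate, so I'll judge shifts against the single-protein runs rather than predicted masses.

I'll go ahead as planned, adding the tag controls and removing free biotin and imidazole first. For AlphaScreen, I'll avoid EDTA and azide, work in dim light and titrate around 20 nM to check for bead saturation. For gel filtration, I'll match each protein's concentration between single and mixed runs and examine the fractions by SDS-PAGE, expecting some free Setdb1 because it is in excess.

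A signal well above the controls, together with both proteins co-eluting earlier, means yes, these fragments bind directly. AlphaScreen alone suggests a weak or salt-sensitive interaction, which I'd check by competition with untagged fragment and a lower-salt column. A shift alone suggests weaker affinity or poor tag access. Two negatives mean no detectable binding under these conditions, provided a biotinylated His-tagged control lights up the beads.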